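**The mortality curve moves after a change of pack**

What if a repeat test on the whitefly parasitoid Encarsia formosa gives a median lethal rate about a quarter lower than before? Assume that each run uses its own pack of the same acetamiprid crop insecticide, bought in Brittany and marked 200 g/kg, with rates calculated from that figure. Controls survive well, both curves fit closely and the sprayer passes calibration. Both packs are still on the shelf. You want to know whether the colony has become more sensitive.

**What to suspect.** The runs may have received different doses. In France, crop insecticides and fungicides assay from about 25% lower than labelled to about 40% higher. A stronger second pack, or a weaker first one, would shift the curve this way with no change in the wasps. Healthy controls and a calibrated sprayer cannot exclude that, although the shift alone does not prove it.

**What to check.** Mix each pack thoroughly and prepare three independent dilutions from separate portions. Quantify acetamiprid by chromatography against a certified standard. Include a portion fortified with a known quantity to determine recovery. When recovery is unsatisfactory or replicates diverge, put the sampling or assay right before revising any rate.

**What to do.** Leave a run's rates alone if its pack matches 200 g/kg within assay uncertainty. Otherwise multiply them by measured content ÷ 200, refit the curve and give both contents in the report. If the two estimates now agree within their uncertainty, report no evidence of changed sensitivity. If they still differ, investigate the colony and the test conditions.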